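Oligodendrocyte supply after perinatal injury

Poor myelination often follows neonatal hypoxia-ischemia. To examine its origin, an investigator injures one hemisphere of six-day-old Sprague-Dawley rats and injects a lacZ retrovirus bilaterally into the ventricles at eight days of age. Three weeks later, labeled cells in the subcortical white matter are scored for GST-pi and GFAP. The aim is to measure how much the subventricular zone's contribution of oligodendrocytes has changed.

Two quantities determine the answer: the size of the labeled population and the share that becomes oligodendrocytes. Using only the share will usually understate the loss, because the injured population is itself smaller. The probable cause is that the insult kills many of the cycling progenitors a retrovirus would infect. Stem cells withstand it and increase, but remain few.

Count all labeled cells in equivalent white matter samples and call the injured-to-contralateral ratio R. Multiply R by the corresponding ratio of oligodendrocyte fractions. For illustration, half the total combined with half the share leaves one quarter as many labeled oligodendrocytes. Record faint and double-negative cells separately, as they may still be maturing.

The size of the shortfall is poorly established. Estimate it beforehand in a few brains taken 48 hours after injection, and divide the usual amount of tissue by that early ratio to set injured-side sampling. Use hypoxia-only animals to validate the opposite hemisphere as a reference. Even a large loss need not imply redirected differentiation, since oligodendrocyte precursors may have died preferentially.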